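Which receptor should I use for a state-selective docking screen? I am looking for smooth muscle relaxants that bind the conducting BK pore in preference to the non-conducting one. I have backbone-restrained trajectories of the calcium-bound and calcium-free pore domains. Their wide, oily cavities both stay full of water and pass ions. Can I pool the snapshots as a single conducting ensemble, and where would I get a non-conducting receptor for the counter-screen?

Don't pool them yet. Your calcium-free model may become the counter-screen receptor once it can move. Such cavities can stop ions by dewetting, but the inner helices may first have to shift inward. A tethered backbone keeps the cavity wet, so you risk labelling a propped-open pore as your target.

Restart both equilibrated systems with no position restraints anywhere on the protein. Give them at least 200 ns at 0 mV, and longer if hydration, opposite-helix distances, lining side chains or hinge hydrogen bonds are still changing. Keep them free for five to ten runs of around 1 µs each in 1 M KCl at 300 mV. Convert N net crossings in time t with I = Ne/t.

Assign the non-conducting label when water content and current both drop far beneath the calcium-bound values. The cavity need not empty. Reject collapsed or lipid-invaded pores, and require a small, repeatable contraction absent from the control. Then cluster the two relaxed ensembles separately for docking. Test any predicted selectivity by electrophysiology, since the relaxed model may differ from the physiological closed state.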